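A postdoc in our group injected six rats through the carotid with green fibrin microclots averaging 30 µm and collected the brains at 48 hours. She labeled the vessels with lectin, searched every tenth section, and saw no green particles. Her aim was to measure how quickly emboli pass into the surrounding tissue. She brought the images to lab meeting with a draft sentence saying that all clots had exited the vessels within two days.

Reporting complete extravasation would assign a route to particles that nobody saw. Small fibrin clots can vanish from rat vessels and parenchyma alike within 24 hours, so blank sections at 48 hours are unsurprising. Dissolution in the lumen, crossing followed by degradation, failed injection and lost label would all look the same. She should state how much tissue she searched and leave the location proportions undefined.

The most useful change is earlier collection. Because clearance rates are poorly established, we suggested testing her preparation straight after injection and at 1, 3, 6 and 24 hours. Each injection should carry a modest, known number of red polystyrene beads, and brains nearly devoid of beads should be excluded. Dividing each group's clot-to-bead ratio by that of the first group estimates what remains, with some upward bias if clots fragment. She can then score position while clots are still common.

If fibrin is visible initially and only beads remain later, she can argue for clearance, though not its route. Extravasation over several days is best measured with the beads themselves.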